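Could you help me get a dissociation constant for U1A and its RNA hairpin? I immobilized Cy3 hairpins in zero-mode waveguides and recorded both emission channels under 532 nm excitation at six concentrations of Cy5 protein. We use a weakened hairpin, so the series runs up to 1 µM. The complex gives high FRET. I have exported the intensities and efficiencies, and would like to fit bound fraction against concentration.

Your fit depends most on how you call bound frames. Labeled protein can stick to waveguide surfaces and add acceptor signal even with only the donor excited. An efficiency cutoff counts this as occupancy, making affinity look too tight. Look for acceptor drift over a steady donor. If you find it, classify by requiring a donor drop:

1. Correct background and bleed-through, and exclude stretches where the donor blinks or bleaches to background.
2. For each molecule, take the median of the upper donor plateau as D0.
3. Compute M = A × (D − D0)² from each frame's acceptor and donor intensities. Stuck protein leaves D near D0, so M stays small.
4. Choose one threshold per trace, between baseline and events with opposing channel steps. Wells differ in brightness, so never pool raw M.
5. Average the fraction of frames above threshold at each protein concentration c, and fit f = c/(Kd + c).

This score has no measured error rates. Before quoting Kd, confirm that a nonbinding hairpin with 1 µM labeled protein gives essentially no events.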